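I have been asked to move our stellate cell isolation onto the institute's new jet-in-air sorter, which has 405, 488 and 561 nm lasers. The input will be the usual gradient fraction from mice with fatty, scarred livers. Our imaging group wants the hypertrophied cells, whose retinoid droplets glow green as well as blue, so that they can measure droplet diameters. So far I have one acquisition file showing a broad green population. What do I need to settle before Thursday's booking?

My instinct says more granularity means more droplets, but the strongest scatterers mostly come out opaque, without separate droplets to measure. They still glow, so reanalysis wouldn't warn me. I need an upper limit on side scatter. I'll display it linearly, preferably off the 561 nm laser, because a log axis squeezes the bands together. Then I'll collect the medium band of green cells, counting on only about half being intact. Settings won't carry over between machines, so I'll inspect test sorts of both bands and draw the limit where opaque cells take over.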